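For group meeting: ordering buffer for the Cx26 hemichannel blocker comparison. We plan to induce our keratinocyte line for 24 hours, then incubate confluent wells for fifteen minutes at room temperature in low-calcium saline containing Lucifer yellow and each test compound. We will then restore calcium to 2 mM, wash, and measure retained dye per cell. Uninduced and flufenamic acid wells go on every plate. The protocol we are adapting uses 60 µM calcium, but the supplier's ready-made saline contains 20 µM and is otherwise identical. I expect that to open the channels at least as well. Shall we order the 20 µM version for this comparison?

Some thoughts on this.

What does dropping from 60 to 20 µM calcium do to the channels? Extracellular calcium holds Cx26 hemichannels shut, and both values are far below the millimolar level that keeps them closed. I expect similar or slightly greater opening at 20 µM. The salines are otherwise identical, so magnesium and pH add no new differences.

Could the cells lift off? Keratinocyte junctions need calcium, so I take that possibility seriously. But both concentrations are already low for cadherin adhesion. The exposure lasts only fifteen minutes at room temperature, and calcium returns before the wash. Measuring dye per cell also limits the effect of losing a few cells. I see little added risk.

Could dye enter by another route? Other channels or damaged membranes could admit some, but that is also true at 60 µM. The uninduced wells will show that background in the same buffer. Flufenamic acid is not selective, but alongside those wells it gives a useful reference for block. What about spread through gap junctions? It can move dye between neighbours, but the dye must first enter from the bath, and the whole well is exposed.

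Might stronger opening saturate the signal and hide weak blockers? I doubt it. Lucifer yellow enters slowly, and I expect only a modest change in opening across this range. Could it leak out during washing? Restoring 2 mM calcium first should close the channels and trap it.

Does the change bias the comparison? Apparent potency could shift a little from values obtained at 60 µM. However, every compound will face the same calcium, with controls on the same plate.

I am fairly confident that the substitution is harmless. Yes, order the 20 µM saline and run the comparison as planned.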